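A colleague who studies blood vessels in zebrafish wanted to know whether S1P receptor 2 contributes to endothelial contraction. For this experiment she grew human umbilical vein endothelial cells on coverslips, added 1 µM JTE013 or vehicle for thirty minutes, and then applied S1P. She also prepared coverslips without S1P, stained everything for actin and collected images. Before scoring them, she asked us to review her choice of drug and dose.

Most people would look up the antagonist's listed target and choose a concentration from its mammalian potency. That is what she did, and it is appropriate here.

The same reasoning becomes unreliable when the drug is added to the water around zebrafish embryos. There, JTE013 can leave the defects caused by excess S1pr2 uncorrected even at 50 µM. Differences in the fish receptor or poor uptake might explain this, although neither explanation is established. For embryos, she would need to overexpress each fish receptor separately and see which phenotypes the drug rescued.

Her coverslips, however, carry human cells. Their receptors are the ones the label describes, and they are directly exposed to the medium. A test in fish would add nothing to this choice, and raising the dose to 50 µM would invite off-target effects.

She should keep the dose and score the images blind, comparing the response to S1P with and without JTE013. Reduced contraction would support a role for S1PR2, which she can confirm by knockdown as with any inhibitor result.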